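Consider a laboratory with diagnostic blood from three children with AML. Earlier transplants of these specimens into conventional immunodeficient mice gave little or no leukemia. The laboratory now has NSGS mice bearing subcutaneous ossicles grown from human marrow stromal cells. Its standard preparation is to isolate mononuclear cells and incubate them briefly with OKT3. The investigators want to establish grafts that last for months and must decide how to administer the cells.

When OKT3 is the sole measure against T cells, the cells should be given intravenously. Placing them in an ossicle or bone appears more efficient, yet it gains little, because circulating AML colonizes established ossicles about as well, even in unirradiated hosts. It also carries a cost. T cells delivered locally can survive the pretreatment, expand, and produce graft-versus-host disease months before the intended endpoint. The antibody may merely coat them for a clearance that works best in blood, although this explanation is untested. Fast-growing leukemias can mask the problem and therefore make misleading pilots.

The procedure has six stages.

1. Ossicles are left to mature for 4–8 weeks.
2. Leukocytes receive 1 µg OKT3 per million cells for 15–30 minutes and remain unwashed.
3. Each mouse receives 0.4–1.0 million cells by vein, as do controls lacking ossicles.
4. Weight and condition are monitored, and blood is stained about monthly for human CD45, CD3, CD33, CD34 and CD14.
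5. A level of 1% or more human CD45-positive cells with CD33, CD34 or CD14 defines engraftment. The same level with CD3 defines T-cell expansion and prompts closer observation.
6. At roughly 30 weeks, or an earlier humane endpoint, each ossicle is analyzed apart from host marrow. Sorted blasts are tested for patient mutations, and variant allele frequencies are compared across the input and replicate animals.

Negative blood does not rule out success, as weak grafts are largely confined to ossicles. Some specimens will nevertheless fail by either route. Experiments that require local delivery should begin with physical T-cell depletion or blast purification.

Support for this practice comes from a small body of work, and experience elsewhere is inconsistent. A laboratory adopting it should verify both T-cell control and ossicle colonization with one of its own poorly engrafting specimens.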